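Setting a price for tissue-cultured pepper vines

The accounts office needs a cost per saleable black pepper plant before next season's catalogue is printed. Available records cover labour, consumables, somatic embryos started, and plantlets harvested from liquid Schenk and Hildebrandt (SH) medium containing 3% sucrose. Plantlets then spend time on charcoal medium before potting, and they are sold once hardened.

Most people would divide spending by plantlets harvested. However, sucrose-grown plantlets have weak taproots, and about half may die despite the charcoal passage, doubling the true cost.

1. Convert embryos in hormone-free liquid SH with 30 g/L glucose and no sucrose, because this builds thick roots.
2. Pot well-rooted plantlets directly, since nearly all should live without charcoal.
3. Check at least three flasks of each sugar through hardening, because greenhouse performance is uncertain.
4. Divide each route's total cost by (embryos × conversion fraction × survival fraction), since only survivors are sold.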